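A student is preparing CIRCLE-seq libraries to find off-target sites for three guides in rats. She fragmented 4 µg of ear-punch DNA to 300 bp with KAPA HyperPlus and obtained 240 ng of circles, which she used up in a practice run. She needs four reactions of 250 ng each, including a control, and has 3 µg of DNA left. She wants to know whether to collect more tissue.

1. The usual response to a shortage is to collect more tissue, but when is that premature?

It is premature when the DNA was sonicated, because switching to enzymatic fragmentation may recover far more circles from the same supply.

2. Does that apply here?

No. HyperPlus already fragments enzymatically, and her 6% recovery is good, so she has no sonication loss to remove.

3. What should she do?

She should collect more tissue. Four reactions require 1,000 ng divided by 0.06, or about 17 µg, leaving her roughly 14 µg short.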